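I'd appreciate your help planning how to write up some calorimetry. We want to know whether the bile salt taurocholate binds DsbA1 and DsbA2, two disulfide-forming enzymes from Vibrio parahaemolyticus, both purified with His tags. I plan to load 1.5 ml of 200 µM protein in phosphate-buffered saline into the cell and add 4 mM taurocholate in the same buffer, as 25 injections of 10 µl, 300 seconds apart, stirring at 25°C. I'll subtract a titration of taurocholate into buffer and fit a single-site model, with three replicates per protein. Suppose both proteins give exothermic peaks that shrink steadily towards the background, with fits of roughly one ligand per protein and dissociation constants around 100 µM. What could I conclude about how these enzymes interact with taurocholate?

My first question is whether a detergent could give these heats just by sticking to protein. The titration ends at roughly 0.6 mM taurocholate, well below its micellar range of several millimolar and up, so micelle-driven coating or unfolding is unlikely. The syringe solution could contain some aggregates, but their dilution heat is covered by the buffer titration. Scattered weak adsorption would tend to give persistent heats or a large apparent stoichiometry. To mislead me, it would have to saturate near one molecule per protein, which is effectively a binding site anyway.

Next I check whether the curve supports the fit. With 200 µM protein and a dissociation constant of 100 µM, the c value is about 2, and the run reaches roughly threefold ligand excess and 80% occupancy. That gives useful curvature, although stoichiometry and enthalpy will be partly correlated.

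I would conclude that both purified, His-tagged enzymes bind taurocholate directly and exothermically, with similar modest affinities of about 100 µM in PBS at 25°C, consistent with one site per protein. I would report the stoichiometry and enthalpy as approximate. The data do not locate the site, establish selectivity over other bile salts, or show that binding changes enzyme activity.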